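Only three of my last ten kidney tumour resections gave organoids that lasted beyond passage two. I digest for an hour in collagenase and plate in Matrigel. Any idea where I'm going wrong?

My best bet is that you're starting with too few viable tumour cells, through necrotic tissue and overdigestion. That said, three in ten isn't unusual for kidney tumours, especially clear cell. I'd work through these in order.

1. Improve the starting tissue. Ask pathology for two or three fleshy pieces from different regions, avoiding necrosis, haemorrhage and adjacent kidney. Transport them in cold medium and process within a few hours.

2. Shorten the digest, because clear cell tumours are fragile. Try 20 to 30 minutes in 1 mg/mL collagenase with DNase I and 10 µM Y-27632. Check every ten minutes, stop at small clusters and plate densely.

3. Passage more gently. Wait until organoids reach roughly 150 to 200 µm, even if that takes three weeks, then split as fragments at 1:1 or 1:2 with Y-27632.

4. Check the medium. A reasonable base is Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 10 µM SB202190 and 50 ng/mL EGF, made weekly. Adult renal carcinomas generally need EGF but can do without A83-01 and R-spondin. I'd omit those two, since they help competing normal cells.

The timing of failure helps separate these. Viability below about 70% at plating, or few organoids in the first week, points to tissue or digestion. Good growth that collapses after splitting points to handling, while gradual fading suggests the medium or a tumour unsuited to culture.

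On the next case, divide the mince between 25 and 60 minute digests, and grow normal cortex alongside, adding 500 nM A83-01 and 10% R-spondin conditioned medium to that culture only. If the normal culture also fails, suspect your reagents or technique. Plate whatever stays on the strainer too, since those fragments can do better than the filtrate.

If tumours still won't expand, try minced fragments in collagen at an air-liquid interface for short-term experiments. Do check your three survivors against the patients' mutations or copy number changes, because normal kidney cells often take over.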